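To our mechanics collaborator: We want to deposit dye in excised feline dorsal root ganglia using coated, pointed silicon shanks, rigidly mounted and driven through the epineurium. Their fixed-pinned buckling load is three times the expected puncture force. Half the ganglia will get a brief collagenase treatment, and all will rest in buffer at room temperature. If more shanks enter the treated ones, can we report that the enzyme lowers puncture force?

Your score depends on two things, the target's resistance and how well its curved, movable surface steadies the tool. A shaft whose point lodges can push about eight times harder before buckling than one whose point escapes, so anything that alters grip can alter success.

Your threefold margin lies inside that range. Shanks like these often buckle on ganglia, probably because the point slips or the tissue turns. If collagenase merely helped the point to catch, you could see more entries and credit a force reduction that never occurred.

Remove the dependence on grip by designing for an unpinned tip, K = 2 rather than 0.7. This doubles the minimum thickness at any given force. Use the force for untreated sheath, update it for the thicker section, and apply a safety factor separately. Then mount those shanks on a load cell and compare the two groups' peak forces just before puncture.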